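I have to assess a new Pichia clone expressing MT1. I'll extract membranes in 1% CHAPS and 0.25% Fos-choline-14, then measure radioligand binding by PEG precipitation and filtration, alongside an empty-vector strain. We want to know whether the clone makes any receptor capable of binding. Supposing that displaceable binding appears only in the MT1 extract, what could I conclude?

Binding to some yeast component is the first doubt, and the empty-vector extract answers it. I also notice a blend weighted towards its mild ingredient, which can leave working proteins clumped, probably with residual lipid.

That does happen to MT1 with so much CHAPS. For monomers, I would want only 0.1% CHAPS and at least an equal weight of Fos-choline-14. But clumping misleads only if the conclusion depends on particle size or on how much is recovered. Mine is a yes-or-no question, and an oligomer that binds still contains receptor that binds.

The supposed result would show that this clone makes binding-competent MT1, whatever its state of assembly. I'll keep the extraction as planned, assay both strains with and without unlabelled melatonin, and report the clone as positive if that difference appears.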